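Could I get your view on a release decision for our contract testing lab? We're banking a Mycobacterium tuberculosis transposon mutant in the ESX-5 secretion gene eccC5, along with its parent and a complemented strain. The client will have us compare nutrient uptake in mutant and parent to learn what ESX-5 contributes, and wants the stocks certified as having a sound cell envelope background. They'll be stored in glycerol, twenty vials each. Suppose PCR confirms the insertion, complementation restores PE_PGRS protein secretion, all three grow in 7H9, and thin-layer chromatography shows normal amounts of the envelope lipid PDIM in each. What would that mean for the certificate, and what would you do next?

I would have evidence of an insertion, restored secretion, growth and a quantity of extractable lipid. The certificate claims something further, that the envelope background works as a normal barrier. Since the client will measure nutrient uptake, any unrelated leakiness would be credited to ESX-5.

Polar effects worry me little, because restored PE_PGRS secretion shows that the machinery works once eccC5 is supplied. Glycerol storage and twenty vials are routine, provided passage is minimal. Outright loss of PDIM synthesis, the usual accident in cultured tuberculosis strains, is excluded by the chromatography.

Growth in 7H9 is less reassuring than it looks, though. ESX-5 is normally essential or nearly so in slow-growing mycobacteria, apparently because nutrients need it to cross the outer membrane, and a more permeable envelope can relieve that requirement. So why is this mutant alive? The insertion might leave some function, but isolating it could also have selected a second mutation that opens the barrier. Normal PDIM removes only one explanation. A whole-cell extract pools lipid that reached the outer membrane with lipid stranded inside, so a transport defect in mmpL7 or drrC could give a normal spot on a leaky cell. Changes in other envelope components would also go unseen. Such a leak could mask the very uptake defect the client wants to measure.

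Comparing mutant with parent cannot settle this, since losing ESX-5 may itself alter permeability. The complemented strain is more informative, because it inherits the mutant's background with secretion restored. If it remains more sensitive than the parent to a bulky, normally excluded drug such as vancomycin, I would suspect that background. Sequencing would look for the responsible change.

I would bank the vials but withhold the envelope certificate, reporting only the four findings. A compensating permeability defect is unproven, but I think it a substantial risk. Next I would compare vancomycin MICs across all three strains and sequence their genomes, certifying only if the complemented strain matches the parent and no suspect secondary envelope mutation appears.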